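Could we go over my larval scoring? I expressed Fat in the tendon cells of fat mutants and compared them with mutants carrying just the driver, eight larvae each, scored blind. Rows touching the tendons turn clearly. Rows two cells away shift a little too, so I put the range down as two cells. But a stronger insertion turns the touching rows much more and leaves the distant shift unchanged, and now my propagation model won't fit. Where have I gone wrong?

Most likely you counted a background shift as signal. A propagated effect should generally grow with the response in the touching rows, whereas yours stays constant. Distant rows can shift even when signalling is impossible, so driver-only mutants aren't a sufficient control.

Drive the same insertions in dachsous mutants, where Fat has no binding partner, and check that touching rows don't clearly turn. Give these their own driver-only baseline, because the two mutants differ. For each row, subtract their shift from yours, with a confidence interval. Use one mean per larva, since neighbouring denticles aren't independent.

This assumes similar nonspecific shifts in both mutants, so match genetic backgrounds. Mutants carrying each insertion without the driver test for background or leaky expression. Check the driver with UAS-GFP too, as weak expression elsewhere could act locally.

A weak or saturated relay remains possible if rows 0 and 6 turn away from the tendons beyond the control's shift and track rows 1 and 5, so test that with a fresh cross. Meanwhile, report a clear effect on touching rows only, and fit the model with a baseline offset.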